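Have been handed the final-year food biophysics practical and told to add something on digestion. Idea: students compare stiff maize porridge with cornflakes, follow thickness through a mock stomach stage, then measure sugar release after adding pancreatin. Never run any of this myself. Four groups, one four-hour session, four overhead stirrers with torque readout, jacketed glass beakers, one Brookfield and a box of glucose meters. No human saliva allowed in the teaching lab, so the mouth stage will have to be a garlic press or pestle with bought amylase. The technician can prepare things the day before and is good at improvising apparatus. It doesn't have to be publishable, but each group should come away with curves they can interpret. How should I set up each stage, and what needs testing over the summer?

I'd give each group one food, follow torque throughout, and pool the duplicates. Keep the Brookfield for spot checks on sieved liquid, since lumps upset it.

Have the technician prepare fluids and weigh portions beforehand, but make porridge and enzyme solutions that morning, as porridge sets overnight. Start with 30 g dry matter, made to 120 g with water. Pestle for two minutes with 120 mL simulated saliva (amylase at 75 U/mL final).

Add 240 mL gastric fluid, adjust to pH 3, and add pepsin (2,000 U/mL final). Stir at 37 °C and about 100 rpm for 45 minutes, reading torque every two minutes. Neutralise to pH 7, add pancreatin, and sample at 0, 5, 10, 20, 40 and 60 minutes.

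Pancreatin releases mostly maltose and dextrins, so the meters need an extra step. Boil samples for five minutes, treat with amyloglucosidase at pH 4.5 for 15 minutes, then dilute in neutral buffer.

Over the summer, first check that the stirrers register these mixtures at all. If not, try larger paddles or less fluid, or time drainage through a wide funnel. If the porridge rides round on the paddle as a lump, have the technician try three thin vertical baffles on each beaker wall, just clearing the paddle, for it to break against (expect brief torque spikes as pieces catch). Reduce the amylase if everything thins before the first reading. Then check the meters against glucose standards in your buffer, find a pancreatin dose giving a gradual curve, and rehearse fully, saving the data for any group whose run fails.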